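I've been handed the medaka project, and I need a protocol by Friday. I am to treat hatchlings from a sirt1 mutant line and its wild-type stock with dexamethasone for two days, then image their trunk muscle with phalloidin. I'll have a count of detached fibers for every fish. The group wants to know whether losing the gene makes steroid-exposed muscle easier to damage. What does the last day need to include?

Normally I'd fix straight from the drug, but that could leave both stocks with nothing to score. In zebrafish larvae, fibers look intact despite atrophy gene induction, and a closing hour at 39 °C reveals detachment, more of it in sirt1 mutants. Whether that comes from swimming or direct heat injury is unresolved.

I can't assume this transfers to medaka, so I'll pilot a heat exposure that spares vehicle-treated wild types. Then I'll run both stocks with drug or vehicle, heated or unheated, fix promptly, count blind, and report susceptibility under heat challenge.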